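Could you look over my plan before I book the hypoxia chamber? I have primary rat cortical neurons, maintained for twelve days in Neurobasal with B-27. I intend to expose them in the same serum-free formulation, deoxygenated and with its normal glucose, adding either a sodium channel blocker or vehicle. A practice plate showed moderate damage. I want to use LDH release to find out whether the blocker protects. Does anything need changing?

Your medium can stay as it is. Serum-free exposure becomes a concern when proliferating neuroblastoma cells are taken out of serum for hypoxia with glucose present. They may then escape injury, probably because protein synthesis slows and ATP demand falls. That observation rests on one line and varies with cell type, so anyone using such lines should compare both media.

Your neurons are postmitotic and will remain in their usual supplemented medium. No serum is being withdrawn, and your practice plate shows that they can be injured.

Go ahead by equilibrating the medium under 95% N₂/5% CO₂ and adding blocker or vehicle just before exposure. Give normoxic controls identical medium changes, since handling alone can harm neurons. Use the duration that produced moderate damage, and confirm in each preparation that hypoxic vehicle wells release clearly more LDH than normoxic ones.

For every condition, include cell-free blanks and Triton-lysed maximum wells. Calculate percent release as 100 × (sample − blank)/(maximum − blank), then compare blocker with vehicle across independent neuron preparations.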